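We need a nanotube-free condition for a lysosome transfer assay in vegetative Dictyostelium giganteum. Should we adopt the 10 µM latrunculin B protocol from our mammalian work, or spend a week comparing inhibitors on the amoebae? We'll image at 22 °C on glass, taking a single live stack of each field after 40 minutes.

Best answer: Light damage would ordinarily concern people, but one stack per field gives it little chance to affect transfer.

Spend your caution on moving a control between distant organisms. The drug's target may be conserved while the consequences of hitting it are not, so a suppressor in one cell can be a stimulus in another.

Latrunculin B is such a case. At your dose, D. discoideum grows roughly 25 times more tubes despite losing F-actin, possibly using microtubules. It forms them in 5 µM latrunculin A as well. I'd suspect the same of your species, in which case an inflated control could erase a real signal.

So take the week, and include 50 µM cytochalasin D, which leaves no detectable tubes in D. discoideum even together with latrunculin B. Compare vehicle, each drug and both, matching DMSO and keeping the drugs on. Count about 1,000 live cells per arm across three experiments. Choose cytochalasin if its arms are essentially empty while you can readily find tubes elsewhere.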